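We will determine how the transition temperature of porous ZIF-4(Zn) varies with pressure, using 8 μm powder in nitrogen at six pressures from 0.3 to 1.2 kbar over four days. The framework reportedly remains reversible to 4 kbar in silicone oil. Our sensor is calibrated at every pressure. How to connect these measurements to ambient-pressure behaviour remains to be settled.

**Review.** Pressure-dependent thermometer error would be most readers' first objection, and your calibration answers it. However, you borrow a tolerance limit from one environment for use in another. A medium in huge excess can act on a sample through even weak contacts, so such limits travel badly. The enzyme RNase P withstands abundant DMSO solvent in one assay, yet is slowed by a little when substrate and salt change, possibly because its RNA folding is less secure.

Here, oil stays outside the pores, whereas nitrogen fits inside. Anchoring your line to fresh powder's 137 K would join two different materials and exaggerate the slope. Within hours at these modest pressures, nitrogen lastingly raises the transition by tens of kelvin and deactivates much of the sample, partly as a dense polymorph.

Precondition near 1 kbar until results plateau, which takes about a day. Remeasure the recovered powder's ambient transition and phase fractions, and report those alongside the pressure data. Fit the slope to pressurised points only, since even the recovered powder falls below their line, probably because some gas escapes on venting.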